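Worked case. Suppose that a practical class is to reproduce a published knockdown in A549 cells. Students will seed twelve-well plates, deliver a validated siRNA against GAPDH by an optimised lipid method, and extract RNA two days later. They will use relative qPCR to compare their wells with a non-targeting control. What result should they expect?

The design relies on precedent and reports only a fold change. That combination misleads when a transcript is very scarce, as the control is scaled to one however faint its signal. KLF8 in these same cells is an example: a knockdown is published, but untreated A549 has so little of the mRNA that silencing it is unlikely to reveal anything.

GAPDH, by contrast, encodes a glycolytic enzyme and is among the most abundant transcripts in cultured cells. The scarcity needed for the error is absent. Students should expect a large, real fall, commonly 70% or more. They can run the protocol as written, normalise to a reference such as TBP, and read the decrease as successful knockdown.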